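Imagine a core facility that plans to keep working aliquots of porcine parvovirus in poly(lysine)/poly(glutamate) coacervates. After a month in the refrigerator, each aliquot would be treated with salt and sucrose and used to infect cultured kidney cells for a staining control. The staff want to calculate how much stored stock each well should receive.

Titrate a released aliquot on those cells. Assuming each stained focus arises from one infectious unit, volume v at dilution fraction d yields on average F = Tvd foci, so titer T = F/(vd). Giving N cells m units each therefore requires volume V = mN/T.

Titer would be insufficient for immunizing mice with alum, where parvovirus released this way raises less IgG than free virus. These aliquots only infect cultures, so no antibody response enters the calculation. Dose the wells by recovered titer.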